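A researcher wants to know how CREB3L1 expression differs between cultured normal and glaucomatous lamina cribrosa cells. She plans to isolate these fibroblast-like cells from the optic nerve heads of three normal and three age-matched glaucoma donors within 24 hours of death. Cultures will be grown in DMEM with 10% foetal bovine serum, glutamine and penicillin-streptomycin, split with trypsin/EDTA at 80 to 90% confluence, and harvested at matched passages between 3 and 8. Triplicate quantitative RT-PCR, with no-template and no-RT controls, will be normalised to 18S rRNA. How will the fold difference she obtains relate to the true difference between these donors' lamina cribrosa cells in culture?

A fold difference is distorted mainly by factors that affect the two groups unequally. Serum, growth on plastic and repeated passaging can all alter expression in fibroblast-like cells, so drift in culture is worth considering. To bias this comparison, however, one group would need to be cultured longer or handled differently. Here both share the same medium and splitting routine and are harvested at matched passages. The quantity sought is also the difference in culture, so any departure from expression in the living eye is not a measurement error.

Normalising to 18S corrects for RNA input, the no-template and no-RT controls reveal contamination or genomic DNA signal, and triplicates reduce pipetting noise. She should average the replicates for each donor and compare the groups' mean ΔCt values. Technical variation of a few tenths of a cycle corresponds to roughly 10 to 25% in the ratio.

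Her fold difference should therefore be a fair estimate of the true difference between these donors' cultured cells, in both direction and approximate size.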